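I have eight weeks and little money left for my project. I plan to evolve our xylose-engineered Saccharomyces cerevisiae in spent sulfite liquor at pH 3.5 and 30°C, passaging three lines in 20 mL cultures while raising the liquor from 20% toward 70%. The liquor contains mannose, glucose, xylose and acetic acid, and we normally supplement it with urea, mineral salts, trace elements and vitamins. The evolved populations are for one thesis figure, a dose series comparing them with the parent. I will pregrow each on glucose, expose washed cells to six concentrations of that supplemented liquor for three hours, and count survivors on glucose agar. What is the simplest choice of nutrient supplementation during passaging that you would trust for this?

The simplest candidate is our normal supplement, so let's consider whether it could spoil the figure.

We might select cells whose tolerance depends on added vitamins or minerals. That would matter if we were claiming performance in unsupplemented liquor, but we will test survival in the same supplemented liquor, with the parent receiving identical nutrients.

Could supplementation remove the selection? At pH 3.5, well below its pKa of 4.76, acetic acid is mostly undissociated and enters cells readily. Nutrients may help the cells cope, but they won't remove that burden, and we will be raising the liquor concentration anyway.

Could we get away with urea alone? It would save a little money, but yeast needs biotin to use urea, and we would be trusting the liquor to supply vitamins, phosphate and metals that we haven't measured. Carryover could hide a shortage for the first transfers, after which the lines might stall or adapt to starvation. Yeast extract is convenient, but it could favour tolerance that relies on nutrients absent from our assay.

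Residual sulfite might degrade some thiamine, but S. cerevisiae can make its own, so that is little reason to change the recipe. The cells might also grow mainly on glucose and mannose, leaving xylose use weakly selected, but our figure makes no claim about xylose, and both pregrowth and plating use glucose.

So we should keep the usual urea, mineral salts, trace elements and vitamins, at the same final concentrations in every passage and in the assay. I am confident in that choice. I expect better growth in liquor within the time available, and am moderately confident of better survival at the higher doses, since selection for growth need not improve three-hour survival.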